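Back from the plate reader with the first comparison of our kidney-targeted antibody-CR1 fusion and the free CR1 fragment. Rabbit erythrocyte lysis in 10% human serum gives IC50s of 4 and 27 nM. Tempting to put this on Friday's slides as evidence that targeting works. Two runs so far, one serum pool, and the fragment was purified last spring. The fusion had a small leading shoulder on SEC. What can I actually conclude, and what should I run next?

You can conclude that this fusion preparation inhibits lysis about sevenfold more potently than this fragment preparation, provisionally. It isn't evidence of targeting, because rabbit erythrocytes shouldn't carry your kidney antigen.

The likeliest explanation is valency. If the fusion carries two CR1 fragments, the gap is about 3.4-fold per fragment, which is unsurprising in an alternative pathway assay like this one. Once one arm binds clustered C3b, the other can probably engage a neighbor. The old fragment may also have lost activity, and the shoulder could be aggregate with extra avidity.

I'd run these in order:

1. Check the proteins. Remeasure A280 using each one's extinction coefficient, run reduced and nonreduced gels, and collect the fusion's monomer peak by SEC. Retest it promptly beside the unfractionated material and a fresh or validated fragment. If the gap shrinks, you will see which preparation was responsible.

2. Add a nonbinding antibody fused to CR1 in the same format, plus the parent antibody alone. I'd expect the two fusions to match and the antibody to do nothing. CR1-Fc is a reasonable stopgap control.

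3. Get three independent runs, including a second serum pool. Use about ten threefold dilutions from 1 µM in Mg-EGTA buffer, and report IC50s per CR1 unit with confidence intervals. Run a classical pathway assay too, with calcium and magnesium. It gains little from bivalency, so expect roughly equal potency per CR1 unit. A similarly large gap there would point back to the preparations.

4. Test targeting directly on antigen-positive and antigen-negative cells. Preincubate with each protein, wash, trigger complement with a sensitizing antibody and serum, and measure C3 fragment deposition by flow cytometry. The wash matters because soluble inhibitor can mask any benefit of binding. Protection that requires antigen and disappears with excess parent antibody is your evidence. If you lack suitable cells, try a plate coated with antigen and a complement activator.

For Friday, I'd title the slide "Fusion retains complement inhibitory activity", show both runs, and list the targeting experiment as next. The gels and A280 readings should fit in before then.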